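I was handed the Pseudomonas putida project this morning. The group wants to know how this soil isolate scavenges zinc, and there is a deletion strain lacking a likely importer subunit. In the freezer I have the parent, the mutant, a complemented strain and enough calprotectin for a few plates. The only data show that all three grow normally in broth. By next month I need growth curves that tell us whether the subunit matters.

Most people would start by stripping the medium and returning a trace of both zinc and manganese. But what would stop my parent strain growing? Calprotectin takes manganese too, and no zinc importer can fix that shortage. I could get three equally miserable cultures and learn nothing.

So manganese belongs in my main series from the start. I will use Chelex-treated medium with calcium, magnesium and iron restored, 25 µM manganese, and no added zinc. My doses will span 0–400 µg/mL. The highest ties up 400/24, or roughly 17 µM manganese, so some will remain.

My side series will get zinc alone at 25 µM, both metals, or neither. I must not lean on zinc rescue alone, since excess zinc also fills the protein's manganese site. I want to see the mutant trail in the main series, with zinc and complementation each closing the gap.

I will inspect the curves, then divide by each strain's matching protein-free growth. Other groups have had mixed outcomes, so my first plate will check timing, doses and whether this isolate tolerates the manganese.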